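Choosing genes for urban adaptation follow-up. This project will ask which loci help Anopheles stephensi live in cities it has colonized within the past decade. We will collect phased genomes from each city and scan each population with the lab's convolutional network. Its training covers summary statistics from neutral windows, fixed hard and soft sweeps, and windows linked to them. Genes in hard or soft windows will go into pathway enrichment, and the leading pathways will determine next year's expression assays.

1. Establish whether the network recognizes unfinished sweeps before making any gene list. Alleles favored since colonization may not have fixed. On simulated Anopheles populations, training only on completed sweeps loses roughly four fifths of centered partial hard sweeps, mostly to linked calls, and few turn up as soft. My own view is that their mixture of one frequent haplotype and many others passes for the edge of a completed sweep. Enrichment cannot recover genes already discarded.

2. Run the check under each city's inferred history. Classify a few hundred centered hard sweeps stopped at each of 0.3, 0.6 and 0.9, with completed sweeps and neutral windows for reference. What one lab finds here does not always match the next, so our own simulations decide whether we retrain.

3. If partial sweeps often receive linked, neutral or soft labels, add partial hard, partial soft and a linked class for each. This is the essential repair, recovering most partial hard sweeps with little effect on the original classes. If they are already called correctly, skip to step 7.

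4. Simulate 2,000 examples per class with our missing-site masks and mispolarization rate, so that training data share the real data's flaws. Draw partial-sweep endpoints from 0.20 to 0.99 and soft-sweep starting frequencies up to 0.20 to cover a range of stages and origins.

5. Divide windows into 11 subwindows. Put sweeps in the center, or in a random flank for linked classes, to teach position. Include iHS and SAFE summaries for haplotype information. Normalize each statistic across subwindows and keep related ones adjacent, so the network can read local patterns.

6. Accept the new model if held-out detection rises without much change in false positives or original-class accuracy. Make sure training spans the diversity of these newly founded populations, since accuracy drops moderately at very low diversity outside that range.

7. Merge adjacent sweep calls into regions and count each once, so gene clusters do not inflate enrichment. Allow wider margins around partial hard sweeps, which localize less precisely. Submit both completed and any partial sweep regions for enrichment, and choose the assays from that combined list.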